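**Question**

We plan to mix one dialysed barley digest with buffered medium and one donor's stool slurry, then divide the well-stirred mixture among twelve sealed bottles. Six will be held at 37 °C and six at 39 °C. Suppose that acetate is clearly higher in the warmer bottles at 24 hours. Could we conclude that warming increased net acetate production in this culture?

**Best answer**

Donor variation is the usual objection, but both groups share one slurry and your claim concerns only that culture.

A subtler issue is reading a total as the work of one process, which overstates it when something else contributes. A polyamine coating on carbon nanotubes can be overestimated from weight lost on heating in oxygen, probably because the tubes burn as well. Likewise, food acids can survive dialysis and masquerade as fermentation products.

To distort a comparison, however, that contribution must differ between groups. Your bottles all start from one mixture, so any carried-over acetate cancels. The endpoint difference equals the difference in net change. Compare the two groups directly, and report that difference, with its confidence interval, as the effect of warming.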